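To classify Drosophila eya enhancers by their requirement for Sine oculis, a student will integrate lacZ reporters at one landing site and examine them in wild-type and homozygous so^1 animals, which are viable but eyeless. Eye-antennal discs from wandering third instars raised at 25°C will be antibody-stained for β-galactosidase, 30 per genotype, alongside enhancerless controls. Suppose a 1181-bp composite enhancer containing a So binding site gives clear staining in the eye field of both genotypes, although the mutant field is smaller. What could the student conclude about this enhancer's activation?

A reporter placed in a mutant background tests whether an enhancer can operate without the missing factor, so the nature of the allele matters. The so^1 mutation is regulatory. It disrupts an eye-specific enhancer of so, removing expression from the developing eye field while sparing functions needed elsewhere. This is why homozygotes are viable but eyeless.

One might wonder whether a viable allele leaves enough So to drive the reporter. For that to explain the result, useful amounts would have to persist in the eye field itself, where so^1 behaves essentially as a null and So-dependent retinal development fails. Survival reflects expression in other tissues, which cannot supply a nuclear transcription factor to these cells. Residual So is therefore an unlikely source of clear staining.

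The student can conclude that the 1181-bp composite enhancer does not require So for activation in the larval eye field. The shared landing site keeps position effects constant, and blank enhancerless controls would attribute the staining to the fragment. Other factors must be able to switch it on. The smaller stained area is expected because so^1 discs lose retinal tissue through poor growth and cell death, and it does not by itself indicate weaker activity per cell.

So may still use its binding site to adjust or maintain expression in normal discs, but the enhancer should be classified as So-independent for activation.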